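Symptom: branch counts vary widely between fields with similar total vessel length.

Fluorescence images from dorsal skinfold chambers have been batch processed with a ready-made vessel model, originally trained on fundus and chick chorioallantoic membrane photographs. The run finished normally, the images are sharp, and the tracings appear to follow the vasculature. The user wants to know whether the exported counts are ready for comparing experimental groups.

The usual response is to scan the overlay, examine faint capillaries and confirm total length, but all three checks can pass while branch counts are about ten times a manual count. The model may have drawn one very thick vessel as many interconnected small ones. These tiny connections contribute many junctions and hardly any length.

**Diagnosis**

1. Write down which vessels qualify, including whether capillaries do, so that both methods measure the same thing.
2. Take pilot images covering all groups and vessel widths. Outline regions around the thickest vessels and one region of fine vessels. Ask a single rater to mark junctions with the overlay hidden.
3. Turn the overlay on and travel along each thick vessel at high magnification. This is the most important step. A correct trace has one centerline and branches only where a real vessel leaves. Reject loops, parallel lines and cross-links between the vessel walls.
4. Confirm that no real fork has multiple markers.
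5. Search for artifacts traced as vessels, and afterward for overlooked branches.
6. Keep separate totals for false internal junctions, duplicates, artifacts and misses.
7. Compute automated/manual for the same regions. Make Bland-Altman plots of manual minus automated against their mean, one for branches and one for length. A falling trend means the excess grows with the count, so a fixed subtraction will fail.

**Remedy**

A ratio that holds steady across groups may allow relative comparisons, although vessel widening can pose as extra branching. When false junctions are common or group dependent, trace manually at roughly twelve minutes per image, retrain the model, or validate length and use that. Merging markers or filtering junctions inside wide vessels is untested and must be checked on fresh images.

**Limits**

The evidence is narrow, and capillary exclusion by human raters may explain part of the discrepancy. Do not apply a standard divisor, and repeat the diagnosis for each new image type.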